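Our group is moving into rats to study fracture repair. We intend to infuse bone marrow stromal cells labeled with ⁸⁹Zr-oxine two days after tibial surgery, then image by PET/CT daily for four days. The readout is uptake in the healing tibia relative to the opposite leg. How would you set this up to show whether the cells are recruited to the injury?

Build in deferoxamine from the outset. Zirconium escaping from dead cells binds bone mineral, so a healing fracture could light up without recruiting anything. Neither the opposite leg nor a free-isotope control removes that signal. Deferoxamine sends most escaped metal out of the body and appears to spare the label inside living cells.

The mouse regimen is 50 mg/kg intramuscularly, 30 minutes before infusion and then three times daily throughout imaging. Pilot the dose in rats, checking that iron chelation does not alter healing. Judge recruitment in treated animals, with untreated ones showing the removable background.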